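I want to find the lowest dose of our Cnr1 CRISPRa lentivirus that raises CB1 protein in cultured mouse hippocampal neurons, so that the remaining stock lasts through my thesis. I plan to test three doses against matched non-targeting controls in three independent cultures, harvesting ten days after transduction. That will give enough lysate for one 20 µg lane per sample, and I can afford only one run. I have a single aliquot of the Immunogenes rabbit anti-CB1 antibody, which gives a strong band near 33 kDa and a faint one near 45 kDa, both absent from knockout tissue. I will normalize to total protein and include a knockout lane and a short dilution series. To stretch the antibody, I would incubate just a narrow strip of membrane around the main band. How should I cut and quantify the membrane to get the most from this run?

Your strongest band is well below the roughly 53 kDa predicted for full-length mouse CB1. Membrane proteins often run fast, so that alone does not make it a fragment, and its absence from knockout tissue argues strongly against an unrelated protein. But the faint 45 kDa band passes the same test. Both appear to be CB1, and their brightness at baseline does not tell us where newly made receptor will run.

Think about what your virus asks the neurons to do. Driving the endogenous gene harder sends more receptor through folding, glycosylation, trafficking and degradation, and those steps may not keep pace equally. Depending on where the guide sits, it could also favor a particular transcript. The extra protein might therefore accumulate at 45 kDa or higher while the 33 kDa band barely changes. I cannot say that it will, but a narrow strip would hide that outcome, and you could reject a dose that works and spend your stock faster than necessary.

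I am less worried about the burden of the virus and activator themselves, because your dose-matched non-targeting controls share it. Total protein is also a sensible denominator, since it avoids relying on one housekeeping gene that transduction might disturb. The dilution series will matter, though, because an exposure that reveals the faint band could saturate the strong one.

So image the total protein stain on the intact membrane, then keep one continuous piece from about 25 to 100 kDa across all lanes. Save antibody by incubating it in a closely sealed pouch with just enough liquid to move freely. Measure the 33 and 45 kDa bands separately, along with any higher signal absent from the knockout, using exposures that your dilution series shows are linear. Then ask what a barely effective dose would look like. If the extra receptor collects in the faint band, that band could double or triple while the strong one stays level. Any total would be dominated by the unchanged signal, making a real response look like scatter and pushing you toward more virus than you need.

Base the decision on a separate fold change for each band. Within each culture, divide its normalized signal by the corresponding signal in the non-targeting control at that dose, and plot the two bands against dose side by side. Results vary between labs, so use those plots to check whether your neurons respond at 45 kDa, at 33 kDa or at both.

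Pick the lowest dose at which a band rises clearly in all three cultures and stays raised at any higher dose. A consistent increase at 45 kDa counts even if the main band does not move, and you should report that unchanged band with it.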